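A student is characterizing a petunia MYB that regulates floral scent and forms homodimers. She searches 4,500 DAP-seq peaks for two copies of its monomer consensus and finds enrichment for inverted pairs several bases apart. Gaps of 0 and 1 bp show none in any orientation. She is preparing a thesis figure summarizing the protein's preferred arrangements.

She should learn full-length motifs for the tight arrangements, and test any altered half, before drawing them as unused.

**Question 1. Why can't her counts settle the matter?**

Close packing can make one subunit prefer entirely different bases. A search demanding two consensus copies may then skip the most abundant dimeric site, even with one mismatch permitted. Her counts by orientation and gap are useful for separated halves, provided the background preserves monomer abundance. Her tight and overlapping negatives remain undecided.

**Question 2. How should she obtain the motifs?**

She should apply de novo discovery to high-throughput SELEX with long random inserts, using the complete protein because truncation may change spacing. An enriched seed and its single-mismatch neighbors supply each matrix. Neither half should be made to fit the monomer, and one arrangement may need several matrices.

Her peaks alone undersample long motifs. If they are all she can get, she can try an untested alternative: align and orient lone monomer matches, identify enriched words at fixed flanking offsets, build matrices from those subsets, and validate on withheld peaks.

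**Question 3. What earns an arrangement a place in the figure?**

It should be enriched, measured as peak hits divided by shuffled-peak hits at a starting threshold of p = 0.00001. Crucially, rewriting the informative bases in a matrix's altered half should remove most matches. If it doesn't, the normal half may be responsible.

She should also score bound and unbound windows by best match, compare precision–recall area for monomers with and without each dimer, and inspect peaks scoring high only for the dimer. A gain supports altered motifs but is not required of conventional ones. A borrowed matrix is suspect if simulated sequences selected with a looser motif reproduce its enrichment.

The figure should show enriched conventional and validated altered arrangements with their matrices, backed by gel shifts against a single-site probe. Well-validated drastic changes are scarce and paralogs differ, so her own learned halves must decide whether counting was enough.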